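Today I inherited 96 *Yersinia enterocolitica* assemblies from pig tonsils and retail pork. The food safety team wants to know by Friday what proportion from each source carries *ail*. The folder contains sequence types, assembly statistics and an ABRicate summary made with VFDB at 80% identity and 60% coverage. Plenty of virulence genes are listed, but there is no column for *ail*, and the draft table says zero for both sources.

Before I keep those zeros, I need to know whether this search could have produced anything else. Pig tonsils are a classic source of biotype 4, which normally has *ail*, and this particular screen can overlook the gene in every *Y. enterocolitica* that carries it.

The long list of other genes is tempting reassurance, but each gene is matched to its own reference. If the *ail* entry comes from another species, even a perfectly assembled copy could fall below 80% identity. I will read the entry's header first. Divergence is only the probable explanation, and the failure is established for just one database version at these settings, so I have to test our copy.

That makes the control my priority. I will download a biotype 4 genome known to carry *ail* and repeat the command unchanged. Our *Y. pseudotuberculosis* genome will not do, since it can pass while the search fails for my species. If the proper control comes back blank, I discard both zeros.

Next I will run Bakta on all the assemblies and pull out possible *ail* genes, because annotation can recover what this screen misses. Product names could confuse Ail with OmpX, so I will align each candidate to a *Y. enterocolitica* reference. I want cutoffs that divide known carriers from known non-carriers, and relaxing them until something appears would not give me that.

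Then I will put the calls beside the sequence types and other markers. I expect *ail* with *ystA* in biotypes 2–5, and usually *ystB* without either in 1A. Any genome with *ystA* or virulence plasmid genes but no *ail* gets another look. A missing plasmid settles nothing, as it can be lost in culture.

Meanwhile, I am changing both cells to "undetermined, screen not yet validated". Friday's version will have confirmed counts, methods, database version, thresholds and control outcomes. I will not label negatives as 1A or harmless on this gene alone. Some 1A strains have it, and that biotype's role in illness is still debated.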